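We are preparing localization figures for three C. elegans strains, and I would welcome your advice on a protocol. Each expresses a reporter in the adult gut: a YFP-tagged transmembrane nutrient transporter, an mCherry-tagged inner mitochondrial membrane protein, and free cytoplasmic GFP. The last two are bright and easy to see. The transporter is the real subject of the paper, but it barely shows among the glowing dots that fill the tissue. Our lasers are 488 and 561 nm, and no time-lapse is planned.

Give the transporter strain a short treatment in 95°C water, and keep the other two strains alive. Those dots are most likely gut granules with their own fluorescence, so longer exposures of live worms will not improve the contrast. Heating removes nearly all of that signal at your wavelengths, and tags anchored in the plasma membrane usually come through well. Free GFP and mitochondrial reporters, even inner membrane ones, fade or lose their organization, as do peripheral membrane and nuclear interior reporters.

Begin by washing day-one adults with S medium in a 1.7 ml polypropylene tube and drawing off almost all the liquid. Use no chemical fixative, and withhold levamisole because it can distort nuclei during heating. Pipette in about 1 ml of water from a 95°C heat block. Treat the timing as something to optimize: test several intervals between a few seconds and one minute, and take the briefest that extinguishes the dots. Cool the tube right away and, once the worms sink, replace the water with S medium.

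Lay the animals on a grooved 10% agar pad smaller than the coverslip, and close the edges with beeswax. Refrigerate extras at 4°C with sodium azide, where their signal changes little over six months.

Support for this treatment is qualitative and based on few animals, so verify it in one session with unchanged acquisition and display settings. You need heated and unheated worms of both the transporter strain and an untagged strain, with the live ones in 3 mM levamisole. For untagged intestines, divide the background-subtracted fixed mean by the background-subtracted live mean, and look for a value well under one. For the transporter, confirm in areas without granules that both its distribution and its intensity match the live animals.

Finally, take any picture of lumen shape from living worms, since heat turns the flattened lumen into a round tube.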